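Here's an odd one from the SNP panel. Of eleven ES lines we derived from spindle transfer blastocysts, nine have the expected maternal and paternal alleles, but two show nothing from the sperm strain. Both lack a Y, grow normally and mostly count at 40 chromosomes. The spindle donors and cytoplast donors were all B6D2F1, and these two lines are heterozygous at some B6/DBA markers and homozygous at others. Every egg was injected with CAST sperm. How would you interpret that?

Those two lines are most likely parthenogenetic. The injection or the transfer itself activated the egg, the sperm genome was lost or never incorporated, and retention of the second polar body kept the embryo diploid. Because the spindle came from an F1, recombination leaves the retained sister chromatids identical in some regions and different in others. A haploid that later doubled would be homozygous throughout.

The other real possibility is two maternal genomes, from a missed cytoplast spindle or accidental fusion of a first polar body. With B6D2F1 on both sides, that also gives patchy heterozygosity.

To separate them, plot your B6/DBA calls by distance from the centromere. Second polar body retention gives homozygosity near essentially every centromere, with heterozygosity appearing distally. Genomes from two different eggs give heterozygosity at roughly half the centromeres. If proximal markers are sparse, use a denser array, which can also check for aneuploidy and residual CAST DNA.

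Exclude both lines from your count of successful transfers. Next time, confirm enucleation by staining the removed karyoplasts, remove the first polar body, and wash out cytochalasin thoroughly after fusion, since carryover blocks extrusion. Keep only zygotes with two pronuclei and a second polar body, because these parthenotes can have two convincing pronuclei. A cytoplast strain with distinguishable alleles would make any failed enucleation obvious.

If you rest eggs before ICSI, stain a few just before injection, since transfer can restart meiosis even with HVJ-E. If some have reached anaphase, try injecting the intact recipient first, then immediately exchanging spindles with low cytochalasin and rapid fusion. This doesn't help in every lab, so compare both orders side by side.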